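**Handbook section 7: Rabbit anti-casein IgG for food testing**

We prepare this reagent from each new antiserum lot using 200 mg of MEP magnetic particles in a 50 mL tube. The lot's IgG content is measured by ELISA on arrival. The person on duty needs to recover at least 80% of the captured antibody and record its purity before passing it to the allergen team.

1. Load and wash in 50 mM Tris-HCl, pH 8. Added salt weakens capture, and rinsing with water risks losing IgG.
2. **Make the eluent 0.5 M in acetate**, using 0.08 M sodium salt and 0.42 M acid, set to pH 4. This choice matters most. The 50 mM column recipe may free under a fifth of the antibody in our suspension, and extra acidity is an unreliable remedy.
3. Disperse the pellet completely in 10 mL and rotate for ten minutes before magnetic separation. This gives 20 mg/mL and should free about three quarters. A third of that volume would free only about half.
4. Repeat with another 10 mL, because one round will probably miss our target.
5. Divide pooled IgG by input IgG less unbound and wash IgG. Use ELISA values and record albumin by SDS-PAGE, since strong acetate brings off contaminants that inflate total protein.
6. Verify each particle lot with a 0.05–1 M acetate series, as this procedure has not worked equally well everywhere. Prefer the weakest passing buffer, because purity declines with strength and 1 M eluates can precipitate on thawing.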